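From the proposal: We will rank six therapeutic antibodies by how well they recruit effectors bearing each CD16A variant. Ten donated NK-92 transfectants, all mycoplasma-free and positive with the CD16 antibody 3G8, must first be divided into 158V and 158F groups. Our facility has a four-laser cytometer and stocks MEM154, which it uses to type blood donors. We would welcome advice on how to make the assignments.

Reviewer's comment: The convenient option would define one group by its failure to give a signal, using a test established on different material. A test that is adequate for strong responders can leave weaker ones near background, so that "less" gets recorded as "none". Hydrogen-consuming enzymes on gels illustrate this. A major form can stay unstained in dilute hydrogen yet appear in the pure gas, probably because it needs more than the others.

Here the strong responders are donor NK cells, on which MEM154 binds well only to V. NK-92 transfectants stain roughly ten to a hundred times less for CD16. Any V lines missed would join the F group and distort the comparison of antibodies.

MEM154 can stain a V transfectant weakly despite a clear 3G8 peak, probably because receptor is scarce, and its success with donors does not make such a line F. I recommend using 3G8 only to establish surface expression. Assign each line by sequencing amplified cDNA across residues 48 and 158. Include parental NK-92, which retains its own FCGR3A gene, and a reaction without reverse transcriptase. Keep each line out of both groups until its sequence is known.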